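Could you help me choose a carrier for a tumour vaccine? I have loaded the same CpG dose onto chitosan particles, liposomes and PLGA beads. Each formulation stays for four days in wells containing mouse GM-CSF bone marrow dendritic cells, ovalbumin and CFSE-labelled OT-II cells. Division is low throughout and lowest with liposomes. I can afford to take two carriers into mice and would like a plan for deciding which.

Keep all three for now. CpG makes these dendritic cells release nitric oxide and prostaglandin E2 (PGE2), both of which arrest T cells, so efficient delivery could look like failure.

1. Set up each formulation, empty carrier and vehicle, with and without ovalbumin.
2. From the start, give each condition solvent, 40 μM L-NMMA, 10 μM indomethacin, or both drugs. The combination matters most, because blocking nitric oxide synthase rescues little while cyclooxygenase keeps supplying PGE2.
3. On day four, measure division, live counts, CD4 death, nitrite by Griess assay and PGE2 by ELISA. Titrate the drugs if rescue is incomplete and mediators persist.
4. Divide each response by the ovalbumin-only response in the same arm.

Report stimulation from the doubly inhibited wells and suppression from the solvent wells. The best rescued formulation may not be the best vaccine, since one with less suppression and lower mediator output could expand more T cells in mice. That link is thinly supported and needs checking for carriers, so compare your finalists around day eleven after immunisation, without inhibitors.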